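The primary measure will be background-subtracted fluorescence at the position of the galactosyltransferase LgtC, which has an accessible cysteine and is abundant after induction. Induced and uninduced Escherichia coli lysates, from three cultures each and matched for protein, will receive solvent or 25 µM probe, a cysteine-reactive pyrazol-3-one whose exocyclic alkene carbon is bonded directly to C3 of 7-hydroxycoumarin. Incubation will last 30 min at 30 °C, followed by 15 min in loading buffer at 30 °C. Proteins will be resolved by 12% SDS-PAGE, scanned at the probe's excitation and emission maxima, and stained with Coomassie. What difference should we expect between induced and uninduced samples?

I first ask what the scanner detects. It is tuned to the intact probe, in which the coumarin is conjugated through the exocyclic alkene to the pyrazolone. That extended system sets the probe's absorption and emission wavelengths.

But cysteine adds to that very alkene, turning the bridging carbon tetrahedral and breaking the conjugation. Labelled LgtC therefore carries an essentially isolated 7-hydroxycoumarin. I would expect it to absorb at roughly 330–400 nm, depending on ionisation, and emit near 450 nm, well to the blue of the extended dye. A small shift would be tolerable with such an abundant protein, but this removes the chromophore being selected, and it happens in every labelled molecule.

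I also wonder whether the adduct survives. These Michael additions can reverse, especially after unfolding or with competing thiols in the loading buffer. Avoiding boiling helps, but any released probe would regain its original spectrum while no longer being attached to LgtC. A blank lane could thus mean invisible labelling, lost labelling or no reaction.

I expect a strong induced band by Coomassie, but little or no induced-versus-uninduced fluorescence difference at the stated settings, with both near their solvent controls. That would not show that LgtC failed to react. I would measure the spectra of a probe-thiol adduct, then scan the unfixed gel at those wavelengths using thiol-free loading buffer. An induced band may then appear, and intact-protein mass spectrometry can check attachment independently.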